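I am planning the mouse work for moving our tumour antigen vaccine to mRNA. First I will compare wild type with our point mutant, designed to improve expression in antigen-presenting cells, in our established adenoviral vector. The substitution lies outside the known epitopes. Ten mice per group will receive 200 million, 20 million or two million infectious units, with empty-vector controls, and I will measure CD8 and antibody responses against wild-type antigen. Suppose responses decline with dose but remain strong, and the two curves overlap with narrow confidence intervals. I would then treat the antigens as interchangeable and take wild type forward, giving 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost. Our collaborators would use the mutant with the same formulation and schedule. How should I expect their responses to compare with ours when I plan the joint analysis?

Because responses fall as you lower the dose, a simple ceiling is unlikely to explain the overlap, and the narrow intervals argue against a large difference lost in noise. The substitution also spares the known epitopes, and you test both groups against wild-type antigen. I would accept that the two perform alike in your adenoviral vector.

Extending that to mRNA depends on which cells make the antigen that primes the response. An adenovirus can produce it for a prolonged period in muscle and other tissue cells, from which it reaches B cells and is collected by dendritic cells for cross-presentation. A protein that accumulates poorly when dendritic cells make it themselves can therefore still immunise well. Lowering the dose reduces that outside supply without necessarily changing the route, so all three doses could miss the property your mutation was designed to improve.

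Lipid nanoparticles give a shorter burst of expression, with a substantial share in antigen-presenting cells at the injection site and in draining lymph nodes. Other cells contribute too, but expression within the presenting cells may now be limiting. Nothing maps 1.5 µg of mRNA onto your adenoviral curve, particularly as even your lowest dose still gave a strong response. If the mutation works as intended, its advantage could emerge here, most plausibly in CD8 responses and less predictably in antibodies.

You would then have taken the weaker antigen forward, and the joint analysis could not show it. With all wild-type mice in your laboratory and all mutant mice in theirs, an antigen effect would be inseparable from differences in animals, injections and assays, however well the formulation and schedule matched.

I would expect their responses to equal or exceed yours, with only modest confidence that a gap will appear and no sound estimate of its size. Keep the antigens separate in the analysis, and add a mutant arm to your first mRNA experiment, at 1.5 µg alongside wild type, before choosing which to take forward.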